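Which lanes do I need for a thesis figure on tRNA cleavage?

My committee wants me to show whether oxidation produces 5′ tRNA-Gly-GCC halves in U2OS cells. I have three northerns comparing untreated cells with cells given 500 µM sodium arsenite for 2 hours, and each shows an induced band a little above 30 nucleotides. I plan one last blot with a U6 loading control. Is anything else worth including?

Yes, add 100 µM menadione for 2 hours. Run vehicle, menadione and arsenite, each with and without 5 mM N-acetylcysteine (NAC). Expect this antioxidant to erase the menadione band and leave the arsenite band standing, which is why your present blots cannot establish oxidation as the cause. Reports from different groups disagree, so let those six lanes check it for you.

Menadione should also give more halves. It releases RNases from their inhibitor RNH1 and oxidatively disables RTCB, a ligase thought to reseal cut tRNA. Arsenite manages only the release. Don't substitute hydrogen peroxide, which only disables RTCB and gives little or no band.

Alongside tRNA-Gly-GCC, probe for the 5′ half of initiator tRNA-Met and for precursor tRNA-Tyr fragments, whose accumulation signals RTCB inhibition. Back up the rescue with a non-thiol antioxidant, since menadione and NAC can react with each other. In the thesis, describe any surviving arsenite band as NAC-insensitive, because other redox mechanisms remain possible.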